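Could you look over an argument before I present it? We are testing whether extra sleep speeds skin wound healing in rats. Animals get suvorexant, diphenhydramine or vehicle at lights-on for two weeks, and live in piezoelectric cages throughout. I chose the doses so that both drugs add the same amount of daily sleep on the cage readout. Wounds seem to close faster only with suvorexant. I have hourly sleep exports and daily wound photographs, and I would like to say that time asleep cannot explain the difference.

Those exports begin as pressure changes on the cage floor. Software labels a stretch as sleep when the rat is still and breathing regularly, which a sedated rat can do while awake. An antihistamine such as diphenhydramine may therefore collect more false sleep than suvorexant does. Your suvorexant rats could really be sleeping longer, and healing faster for that reason.

Subtracting vehicle values cannot remove an error that the drug itself creates, and more rats would only make the wrong estimate more precise. Test the match against brain activity.

1. Implant EEG/EMG electrodes in a subset. After recovery, record in the piezo cages under vehicle and both drugs, using your actual doses at lights-on. If each rat receives everything, balance the order and allow washout.
2. Score wake, NREM and REM, tabulate them hourly, and summarize light and dark phases separately. Extra piezo sleep in the dark hints at sedation, although normal-looking profiles do not clear a drug.
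3. For each treatment and phase, calculate bias = piezo sleep − EEG sleep. Then calculate true gain = piezo gain − (drug bias − vehicle bias).
4. Compare the two drugs directly on EEG total and NREM sleep. Accept the match only if the confidence intervals exclude differences that are substantial relative to the gain. Otherwise, reset the doses by EEG and repeat the healing comparison.

The evidence for this error is limited and comes from mice given doxepin, so you need your own recordings to learn its size in rats.

For now, say that healing differed despite similar piezo estimates. Longer true sleep, altered sleep architecture and an action unrelated to sleep all remain possible. If EEG confirms the match, you can argue that duration alone is insufficient, while allowing that sleep depth may differ.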